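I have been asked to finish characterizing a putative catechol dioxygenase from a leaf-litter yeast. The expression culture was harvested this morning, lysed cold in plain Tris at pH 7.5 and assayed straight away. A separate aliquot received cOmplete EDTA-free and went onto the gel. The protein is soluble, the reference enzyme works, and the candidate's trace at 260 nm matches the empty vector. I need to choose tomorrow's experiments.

Traces like this arise when a protein cannot cleave catechol as expressed, or when handling has inactivated it. I would suspect handling if the assayed lysate had been stored or exposed to cOmplete EDTA-free, which can nearly silence a yeast catechol dioxygenase. Here, only the gel aliquot received cocktail, and the cuvette received fresh, untreated extract. Repeating the lysis without inhibitor would duplicate this morning's work. I will accept the negative for this construct and move on to checking iron content, relocating the tag and trying related substrates.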